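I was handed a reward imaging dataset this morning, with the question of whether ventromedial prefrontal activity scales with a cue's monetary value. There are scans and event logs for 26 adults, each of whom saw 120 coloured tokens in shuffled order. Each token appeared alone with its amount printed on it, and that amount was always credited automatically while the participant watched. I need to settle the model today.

The obvious move is to modulate token onset by amount. Is anything wrong with that? If people were choosing between options they were still learning about, higher value would bring greater confidence in being right, and I would need trialwise ratings competing with value in the model. Here nobody chooses, and small and large payments are equally certain. There is no choice confidence to masquerade as value.

I'll use mean-centred amount as the modulator, include motion regressors, and test its coefficient across participants in a predefined ventromedial prefrontal mask.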